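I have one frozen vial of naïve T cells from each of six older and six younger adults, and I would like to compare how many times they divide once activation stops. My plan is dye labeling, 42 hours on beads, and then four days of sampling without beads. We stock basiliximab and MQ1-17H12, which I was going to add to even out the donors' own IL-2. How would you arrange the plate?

Give your main wells three additions: 1 µg/mL basiliximab, 5 µg/mL MQ1-17H12, and 31.6 U/mL recombinant IL-2. With just the antibodies, you could spend those vials and have too few survivors to locate anyone's plateau. Supplying more IL-2 than the antibodies neutralize sounds self-defeating, but with CD25 blocked, this amount maintains the cells without making them divide longer.

Try it on spare cells first, since only one laboratory's experience supports the doses. You want better late survival than with antibodies alone, with matching division and a similar fall in Myc. Cut back the IL-2 if you see additional division.

For each donor, wash twice after bead removal, count, and split among the full mixture, antibodies alone, and plain medium. Every day, divide absolute live counts by 2^i, where i is the generation. Use those corrected counts to calculate the mean generation, and compare donors by its peak in the full mixture.

If you also compare survival, use the summed corrected counts relative to baseline in all three conditions. Blocking and supplementing can both conceal differences in IL-2 production.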